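Changing either of two glutamates on the outside of the ion channel ASIC3 abolishes one effect of the drug amiloride. That looks like a binding site found. But my reading says that these mutants already behave abnormally without drug, so they may have disrupted the gating on which it acts.

Likewise, cleanly deleting a dispensable bacterial gene can prove impossible, perhaps because the deletion destabilises a transcript shared with essential neighbours. In each case, unintended damage can pass for evidence that the intended target matters.

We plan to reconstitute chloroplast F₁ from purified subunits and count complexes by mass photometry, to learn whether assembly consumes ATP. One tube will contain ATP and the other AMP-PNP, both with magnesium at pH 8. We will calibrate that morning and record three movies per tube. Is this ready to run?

I see a single intervention, with nothing to show that it spares what it should. AMP-PNP stands where the mutations and deletion stood, and subunit packing is my counterpart of gating or neighbouring genes. If packing suffers, I will report an energy requirement that may not exist.

Nucleotide analogues cannot simply be swapped in F₁ reconstitution. A bacterial enzyme can stall at α₂β₂γε in AMP-PNP yet finish in ADP or ATPγS, so adding the third αβ pair seems particularly delicate. Findings elsewhere are mixed, and I can only suspect it for chloroplasts.

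Before running, I will add ADP, ATPγS and nucleotide-free tubes, starting with 2 mM nucleotide and MgCl₂, also in the dilution buffer. I will calculate the one-, two- and three-pair masses and check each ligand for the last. Its absence counts only if the ATP ring survives identical dilution.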